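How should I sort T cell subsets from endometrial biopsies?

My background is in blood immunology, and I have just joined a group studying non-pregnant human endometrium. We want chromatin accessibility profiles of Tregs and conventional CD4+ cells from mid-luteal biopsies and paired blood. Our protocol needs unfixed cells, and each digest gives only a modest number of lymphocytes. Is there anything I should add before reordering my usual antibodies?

Best answer: Add CD26, plus FOXP3 and Helios for a pilot. In term decidua, the pregnant counterpart of your tissue, some Tregs are CD127-positive. The familiar CD127-low gate therefore costs cells and may skew the profile. The alternative there is to sort CD25-high CD26-low cells without consulting CD127. Your blood samples can stay on CD25/CD127.

Be generous with the conventional population too. Take the CD25-low/intermediate cells, keep some space below the Treg gate, and leave the PD-1-bright ones in. Those without FOXP3 are probably activated conventional cells, despite their regulatory reputation. Removing them could make activation-related chromatin look peculiar to Tregs.

Even in decidua the data are sparse and not every lab agrees, so endometrium needs its own check. Set aside digest from several biopsies, apply the surface panel, then fix and stain for FOXP3 and Helios. Ask two questions of each Treg gate: what fraction of its cells are double-positive, and what fraction of all double-positive CD4+ cells does it catch? Choose using both answers, and restain your sorted fractions to confirm.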